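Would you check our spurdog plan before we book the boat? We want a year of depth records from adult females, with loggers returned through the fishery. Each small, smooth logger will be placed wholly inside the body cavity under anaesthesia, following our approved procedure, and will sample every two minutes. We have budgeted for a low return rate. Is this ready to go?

Whenever an animal must carry equipment that long, I ask what holds it and what pulls on it, since sustained tension can ease a fixing through flesh. Trailing satellite tags on spurdog have this trouble. Wires set only in dorsal muscle can work free in six or seven months, probably from drag, so for a year the front wire belongs in the cartilage at the base of the first dorsal spine.

That process needs a fastening through tissue with an outside load on it. Your logger lies inside the fish, with no wires to migrate and nothing for the passing water to pull. There is no reason to anchor it to cartilage, so book the boat and implant the loggers in your usual way.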